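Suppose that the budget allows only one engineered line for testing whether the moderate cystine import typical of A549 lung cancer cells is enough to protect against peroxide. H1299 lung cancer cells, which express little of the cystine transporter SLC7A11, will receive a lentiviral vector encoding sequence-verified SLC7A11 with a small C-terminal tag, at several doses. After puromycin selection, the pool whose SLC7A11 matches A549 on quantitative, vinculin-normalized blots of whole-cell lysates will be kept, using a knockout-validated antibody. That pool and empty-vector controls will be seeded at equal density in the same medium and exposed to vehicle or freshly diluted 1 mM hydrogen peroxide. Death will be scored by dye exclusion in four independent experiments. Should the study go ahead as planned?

Peroxide is consumed by cells and by pyruvate in the medium, so the effective dose can vary between cultures. Equal seeding, shared medium and fresh dilution handle that adequately. Transduction and puromycin could also alter stress tolerance, but your empty-vector cells control for that.

The harder question is whether matching A549's band means matching its cystine import. Your antibody establishes that the band is SLC7A11, but a whole-cell lysate counts protein in internal membranes along with protein at the surface. To work, SLC7A11 must pair with SLC3A2, reach the plasma membrane and exchange internal glutamate for cystine. A549 cells have lost KEAP1 function, so sustained NRF2 activity supports their transporter with an adapted metabolism. H1299 cells must supply their own partner protein and glutamate, and even a small tag may affect trafficking. Equal bands could plausibly conceal a severalfold difference in uptake, most likely a shortfall, although an excess is possible.

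A mismatch would matter less if protection were similar across a broad range of import. However, each cystine costs reducing power, ultimately NADPH, to convert into cysteine, and clearing 1 mM peroxide draws heavily on the same supply. Too little import leaves glutathione short, while too much can drain NADPH, build up disulfides and increase death. A failure to protect could thus mean that you undershot, that you overshot, or that A549-level import really is insufficient. Protection could likewise come from a rate other than the one you meant to test. With only one line, you would have no dose response to separate these readings, and four repeats would reproduce the same offset. I can't predict its size, but I am confident the blot cannot exclude it.

Change the selection step before proceeding. While you still have the pools from the different viral doses, measure initial rates of labeled cystine uptake alongside A549, subtracting the background that remains with erastin. Keep the pool whose uptake matches, then run the peroxide comparison as you designed it.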